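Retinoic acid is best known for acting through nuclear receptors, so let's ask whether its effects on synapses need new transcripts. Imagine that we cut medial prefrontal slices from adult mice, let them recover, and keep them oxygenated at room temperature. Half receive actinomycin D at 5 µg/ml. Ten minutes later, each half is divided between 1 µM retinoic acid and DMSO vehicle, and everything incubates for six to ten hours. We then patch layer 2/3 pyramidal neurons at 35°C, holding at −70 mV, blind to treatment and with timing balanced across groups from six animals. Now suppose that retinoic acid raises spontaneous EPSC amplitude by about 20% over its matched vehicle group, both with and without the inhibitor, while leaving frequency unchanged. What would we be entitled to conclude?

Let's ask whether transcription really stopped. Actinomycin protocols come largely from warm cell monolayers, where the drug reaches every nucleus quickly. We have cool, thick tissue whose DNA soaks up drug, so retinoic acid might get a head start. However, we patch cells within roughly 100 µm of the surface, and 5 µg/ml, about 4 µM, is a generous dose. Access should take roughly minutes to tens of minutes, against six to ten hours of exposure. Cooling also slows transcription, and intercalation needs no metabolic activation. A brief escape would have to supply the entire effect, which is unlikely, although labeling nascent RNA could confirm the block.

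We might also worry that prolonged actinomycin alters synapses itself. Our matched vehicle group accounts for that baseline, and the same 20% increase argues against a general loss of responsiveness.

We can therefore reasonably conclude that retinoic acid increases spontaneous EPSC amplitude in these neurons without requiring new transcription. Unchanged frequency fits a postsynaptic change, though without tetrodotoxin we have not isolated quantal size. We have not excluded retinoic acid receptors, since RARα also regulates translation of existing dendritic mRNA, nor have we shown that translation is required.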